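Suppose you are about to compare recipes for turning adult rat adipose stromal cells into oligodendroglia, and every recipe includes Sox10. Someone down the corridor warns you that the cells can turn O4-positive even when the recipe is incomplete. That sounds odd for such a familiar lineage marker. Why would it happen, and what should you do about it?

It happens because O4 takes less to switch on than full conversion does. The Sox10 transgene suffices for the stain, and for proliferation, but leaves the cells flat. Supply Olig2 and Zfp536 too, and many become small, branched and positive for myelin-associated glycoprotein. The staining tells us that much, though it leaves the molecular steps open. So set up vector-only and Sox10-only wells, keep induction going for three to four weeks at the very least, and choose your recipe by how many cells show both that shape and that protein compared with the controls.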